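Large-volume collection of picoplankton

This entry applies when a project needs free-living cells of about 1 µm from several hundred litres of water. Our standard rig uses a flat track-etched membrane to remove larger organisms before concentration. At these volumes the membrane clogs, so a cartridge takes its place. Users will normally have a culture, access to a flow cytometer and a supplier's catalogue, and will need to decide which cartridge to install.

Begin with a 35 µm pleated polypropylene cartridge and approve it only on measured recovery.

1. Resist choosing by cell size or the old rating. Fibres capture tiny cells throughout their depth, so even a pleated 20 µm cartridge can cost a third or more of the harvest.
2. Pass culture diluted in seawater medium through the assembled rig at normal flow, replicating both cartridge and membrane runs. This is necessary because 35 µm has little testing behind it and products differ.
3. Use cytometer counts to calculate (final concentration × final volume) / (starting concentration × starting volume). Including the volumes stops concentration from hiding losses.
4. Express the result as a fraction of the membrane's result, which allows for losses in the concentrator. Approve values close to one, and otherwise try a coarser rating.
5. Verify with a full-sized natural sample, because trapped material can change what passes.
6. Purify by flow sorting, because an open prefilter admits larger plankton and cannot deliver a sharp size fraction alone.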